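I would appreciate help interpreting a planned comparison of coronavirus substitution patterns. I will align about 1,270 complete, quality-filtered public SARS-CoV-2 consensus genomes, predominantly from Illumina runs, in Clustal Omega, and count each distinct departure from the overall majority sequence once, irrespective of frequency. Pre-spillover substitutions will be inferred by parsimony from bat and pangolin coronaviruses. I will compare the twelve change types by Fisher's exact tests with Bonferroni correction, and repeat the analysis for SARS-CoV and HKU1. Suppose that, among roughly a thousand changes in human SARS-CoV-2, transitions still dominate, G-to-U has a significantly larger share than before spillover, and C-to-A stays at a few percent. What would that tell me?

Counting each change once gives a lone error the same weight as a widespread mutation, so Illumina artefacts deserve a look. Doubling G-to-U from, say, 7% to 15% would take roughly 90 false calls. However, errors affecting 0.1–1% of reads rarely win a consensus at hundredfold depth. Oxidative damage to amplified, double-stranded DNA should also yield comparable numbers of G-to-T and C-to-A calls, so your few dozen C-to-A changes leave little room for it.

Saturation is minor in the human set: roughly 150 G-to-U changes occupy under 3% of about 5,900 guanines. On the longer animal branches, repeat hits mainly hide transitions, which would tend to raise the ancestral transversion share and work against your finding.

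Selection matters more for the explanation. Most G-to-U changes alter amino acids, and old lineages have had decades to purge them, which could plausibly shift their share twofold.

You would therefore have good evidence of a real, strand-asymmetric G-to-U excess among recent human variants relative to older substitutions. Attributing it to altered mutagenesis in humans would require it to persist at fourfold-degenerate sites, while SARS-CoV and HKU1 would indicate how general the pattern is.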